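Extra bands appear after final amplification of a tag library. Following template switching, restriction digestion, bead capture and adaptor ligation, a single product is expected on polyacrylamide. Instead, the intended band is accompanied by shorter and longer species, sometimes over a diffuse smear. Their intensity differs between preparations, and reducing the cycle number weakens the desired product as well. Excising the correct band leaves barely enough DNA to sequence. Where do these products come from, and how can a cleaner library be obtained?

The likeliest source is adaptor dimers and concatemers, which amplify alongside scarce tags, explaining why fewer cycles weaken everything. Titrate the adaptor down five- to tenfold, block its non-ligating end, and wash the beads stringently before and after ligation.

An unmodified oligo-dT primer can also generate byproducts, so put 5′ biotin-TEG on both it and the switching oligo, where it limits concatemers. Poly(A) ends will then bind streptavidin too, but should not amplify exponentially if your PCR uses a handle unique to the switching oligo. The gain is uncertain, so compare primer-containing reads with and without the modification.

Longer species and smears can also be PCR heteroduplexes or incomplete digestion products. Heteroduplexes resolve on a denaturing gel, whereas incomplete digestion calls for fresh enzyme. Run no-RNA and no-ligase controls to identify oligo-derived and ligation-independent bands, respectively.

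To recover enough DNA, pool four to eight reactions stopped before plateau and concentrate them before gel purification. Failing that, reamplify the excised band for four to six cycles.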